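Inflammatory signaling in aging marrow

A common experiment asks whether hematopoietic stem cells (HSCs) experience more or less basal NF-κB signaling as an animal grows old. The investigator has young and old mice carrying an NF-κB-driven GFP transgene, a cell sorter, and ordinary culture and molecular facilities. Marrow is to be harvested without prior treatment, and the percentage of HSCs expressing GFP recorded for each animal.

The GFP+ percentage is insufficient for this comparison. In one such mouse line, it is lower at 24 months than at 3 months, whereas endogenous readouts obtained separately rise with age. Percent positive describes the share of gated cells above a detection threshold and need not track mean activity. Of the four steps below, the first two matter most.

1. Measure several endogenous readouts in fresh cells. Use Il6 mRNA and surface IL-6R and TLR4 in HSCs, and phospho-p65 in the broader stem and progenitor (LSK) population. Interpret them as a set, because Il6 and the receptors have additional regulators and LSK composition changes with age.

2. Check the reporter. Record the GFP+ percentage while sorting total HSCs from untreated mice of each age, then quantify several NF-κB target transcripts, including Il6, in those same cells. Opposite age trends disqualify the percentage as a sole measure.

3. To characterize inducibility, culture paired LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. In the line described, stimulation turns on GFP in most LSK cells at either age.

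4. To characterize colony potential, plate 500 GFP+ or GFP− HSCs from each age in methylcellulose. Replate 5,000 cells after twelve days and count colonies twelve days later. In that line, GFP+ HSCs give fewer second-round colonies, particularly when old.

The last two steps do not establish why the percentage falls. The transgene may be silenced in old HSCs, which responsive progenitors in an LSK culture could conceal. Alternatively, weak chronic signaling may escape detection while strongly activated HSCs differentiate out of the gate, but poor replating does not demonstrate such an exit in the animal.

Report the culture assays as properties of the reporter, and draw the age comparison from the endogenous readouts.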